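Whenever a preparation keeps some forms of a thing better than others, what remains misrepresents the whole. Let me give you two examples.

Clumping Bacillus strains build thick films on seedling roots. Rinsing the roots before counting bacteria shears off much of that growth, so excellent colonisers can look ordinary beside strains that stay dispersed.

Likewise, zinc gathers the protein vimentin into bundles big enough for light microscopy, yet electron microscope grids look almost bare. The bundles probably stick poorly or wash away. In both cases, the most pronounced product goes uncounted.

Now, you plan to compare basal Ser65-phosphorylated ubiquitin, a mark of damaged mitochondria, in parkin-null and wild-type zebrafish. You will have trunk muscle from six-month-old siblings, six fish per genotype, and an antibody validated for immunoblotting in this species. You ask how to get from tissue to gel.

Your target sits on damaged structures, and damage can change how things separate. In parkin-null flies, crude mitochondrial fractions miss most of an accumulation that is obvious in whole-animal lysate. The enlarged, disrupted organelles probably sediment abnormally and, like the films and bundles, never reach the measurement. For fish this is only a suspicion, but it could make different genotypes look alike.

Gentler rinsing helps with roots, but your risk lies in sorting by centrifugation, and a blot needs nothing intact. So start as one should with flies: homogenise directly in cold RIPA buffer with protease and phosphatase inhibitors, allow ten minutes on ice, and only then clear. If you want enrichment, first blot total lysate beside every pellet and supernatant from each genotype. Adopt it only if it preserves the difference seen in the total.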